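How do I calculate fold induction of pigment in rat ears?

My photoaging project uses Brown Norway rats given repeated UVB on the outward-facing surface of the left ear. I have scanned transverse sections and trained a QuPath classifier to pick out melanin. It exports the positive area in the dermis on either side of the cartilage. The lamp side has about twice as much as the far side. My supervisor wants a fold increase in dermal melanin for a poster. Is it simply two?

The two faces of an ear can both change when only one is irradiated. In C57BL/6J mice, repeated UVB can raise dermal melanin on the lamp side and lower it on the far side, with little change in the sum. This finding comes from one laboratory and may not carry over to rats, but it means you have to measure whether your denominator stayed put.

Suppose both faces began at 30 units. Ending at 60 and 30 gives your ratio of two. So does ending at 40 and 20, where the lamp side gained only a third and the dermis as a whole gained nothing. Your present data cannot distinguish these possibilities.

1. Obtain matched rats handled identically without UVB. The right ears of treated rats are only a supporting control, because they share any systemic effects.
2. Stain and scan both groups together, and run the same classifier on everything.
3. Annotate four compartments per section, namely the epidermis and dermis of each face.
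4. Export area fraction and melanin area per millimeter of ear length. Use the second for the calculations, because thickened skin lowers a fraction even when no pigment is lost.
5. Average the sections for each rat, then calculate group means. Let L and F be the treated lamp-side and far-side dermal means, and L0 and F0 the corresponding sham means.
6. Report L/L0, F/F0 and (L + F)/(L0 + F0), each with a confidence interval based on animals. Do likewise for epidermis.
7. Examine F/F0. If it is below one, even a baseline-adjusted within-ear ratio is too high by the factor F0/F.

L/L0 is the local fold change your supervisor wants. An overall dermal increase requires the sum to rise too. Opposing changes with a stable sum show altered distribution, without demonstrating migration. If the poster is due before you have shams, report a twofold asymmetry.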